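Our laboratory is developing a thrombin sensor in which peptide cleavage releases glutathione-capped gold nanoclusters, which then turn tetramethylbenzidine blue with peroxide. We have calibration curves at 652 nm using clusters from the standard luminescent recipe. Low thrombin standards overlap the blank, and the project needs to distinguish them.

1. Bring the gold and glutathione mixture to pH 10 before heating, starting with seven NaOH equivalents per gold. Unadjusted growth near pH 2 yields roughly thirtyfold weaker catalysts of similar size.
2. Heat for 24 hours at 70 °C to form clusters. Attach the cysteine-terminated peptide at 0.5 mM with 12 more hours of heating, then purify.
3. Develop color near pH 3, since neutrality reduces activity.
4. Recalibrate alongside the old sensor, because supporting evidence is sparse and finished assays gain less than free clusters. Expect severalfold more signal.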